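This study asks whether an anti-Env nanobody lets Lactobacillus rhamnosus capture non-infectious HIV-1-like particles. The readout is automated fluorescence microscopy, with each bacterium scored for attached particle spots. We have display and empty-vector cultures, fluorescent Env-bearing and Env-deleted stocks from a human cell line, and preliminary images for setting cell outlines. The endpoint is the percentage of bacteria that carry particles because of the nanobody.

**Primary condition.** We will analyze samples bound in PBS containing 2% BSA and 50 mM methyl-α-D-mannopyranoside. In albumin alone, Env-deleted particles can adhere more readily than Env-bearing ones, probably because their producer-cell glycoproteins engage bacterial lectins. These are real attached particles, so image thresholds cannot exclude them, and subtracting them would understate capture. The sugar should remove most of this adhesion.

**Samples.** Both stocks, matched by p24, will be incubated with both strains for 4–5 hours at 4°C, then washed, fixed and imaged.

**Validation.** Support for the sugar is limited and does not come from imaging, so the first run will include sugar-free duplicates. We will accept the buffer if Env-deleted binding becomes low and similar on both strains while Env-bearing binding to the display strain barely moves. If background persists, we will titrate the sugar.

**Estimate.** All four percentages will be reported. Capture will be display minus empty vector for Env-bearing particles, since some nanobody-independent binding remains even with sugar.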